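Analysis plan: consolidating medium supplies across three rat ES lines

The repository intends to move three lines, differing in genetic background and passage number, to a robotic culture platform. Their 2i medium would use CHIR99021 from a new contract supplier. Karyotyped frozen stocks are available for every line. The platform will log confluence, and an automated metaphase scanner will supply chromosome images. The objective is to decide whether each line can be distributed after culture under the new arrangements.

Rationale. Euploidy will be the deciding outcome. Changing CHIR99021 source can render half or more of rat ES cells aneuploid within a few passages, and the effect occurs across backgrounds and at lower and higher passage numbers. Purity labels and confluence curves can give no warning, so production will remain in the proven inhibitor during testing.

Design. We will reserve proven inhibitor and unexposed stocks, and specify a minimum euploidy and maximum acceptable loss beforehand. One unexposed, karyotyped vial per line will be divided between the products, each at 3 µM with 0.5 µM PD0325901. Both arms will run on the robot for at least three 48-hour passages. A blinded reviewer will score about 55 scanned metaphases per arm, usually enough to detect a 25-percentage-point drop. Each record will carry supplier and lot.

Estimation. For each line, loss is the old euploid fraction, p₁, minus the new, p₂. Its approximate 95% confidence interval is loss ± 1.96 × √[p₁(1 − p₁)/n₁ + p₂(1 − p₂)/n₂], where n₁ and n₂ are the numbers scored.

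Interpretation. Harmful material can contain related compounds not detected in good material. Extra GSK3 inhibition by these compounds could disturb segregation, but this is unproven, and a contaminant could act independently of GSK3. Our counts cannot identify a mechanism, and the decisions below do not depend on one. Because it is also unsettled whether the effect belongs to a supplier or a lot, we will test later lots too.

Decisions. Poor euploidy in both arms will prompt review of the stock, shared reagents and spreads. Inconclusive comparisons will be repeated from another thaw with more metaphases. A clear fall will disqualify the product, and exposed cultures will be replaced from unexposed stock, since recovery is not established. A line will transfer only if it meets the minimum and its interval excludes an unacceptable loss.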